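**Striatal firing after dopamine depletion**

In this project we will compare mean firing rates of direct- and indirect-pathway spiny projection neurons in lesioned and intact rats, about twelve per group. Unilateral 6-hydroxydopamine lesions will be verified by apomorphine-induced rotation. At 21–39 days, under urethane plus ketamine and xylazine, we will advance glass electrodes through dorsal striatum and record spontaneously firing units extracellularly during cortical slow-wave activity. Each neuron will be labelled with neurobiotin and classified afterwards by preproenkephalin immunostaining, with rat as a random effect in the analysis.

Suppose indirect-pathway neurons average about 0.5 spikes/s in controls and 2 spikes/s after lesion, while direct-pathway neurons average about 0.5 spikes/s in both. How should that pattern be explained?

A neuron enters this dataset only if it fires while the electrode is nearby. Many spiny projection neurons are silent or nearly so under anaesthesia, so much of the population is left behind at the first step. A cell firing at 0.5 spikes/s announces itself within seconds, whereas one firing every few minutes is usually passed. Labelling and staining then identify only the cells already found, and a random effect for rat cannot restore the rest.

This selection matters because dopamine loss is expected to change how many cells fire. Losing D1 support should push direct-pathway neurons towards silence, removing them from the sample instead of lowering its mean. For illustration, if 30% were active at 0.5 spikes/s in controls and 10% after lesion, the population mean would fall from 0.15 to 0.05 while the recorded mean stayed identical. Losing D2 restraint should bring previously silent indirect-pathway cells into the sample, so their population change could also differ considerably from fourfold.

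At classification, failed staining could place indirect-pathway cells in the direct group. This should be minor if negative cells are confirmed as spiny and have well-stained neighbours, and it is unlikely to create a fourfold increase in the positive group.

The pattern therefore supports faster firing among active indirect-pathway neurons, consistent with loss of D2 inhibition and altered responses to cortical input. It does not show that the direct pathway is unaffected. The likeliest explanation for its flat mean is that suppressed cells dropped out, leaving those still above the detection floor, although these rates alone cannot prove it. Identified cells of each type should be counted per length of electrode track, and neurons should also be found independently of spontaneous firing, using cortical or antidromic stimulation or whole-cell recording, with silent cells included as zeros.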